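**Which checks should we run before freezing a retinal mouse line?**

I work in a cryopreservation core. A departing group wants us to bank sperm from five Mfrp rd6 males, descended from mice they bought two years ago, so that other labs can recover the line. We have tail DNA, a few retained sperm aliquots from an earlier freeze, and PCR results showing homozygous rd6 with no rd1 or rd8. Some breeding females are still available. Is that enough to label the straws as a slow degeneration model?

I would first test each donor for Pde6b rd10, and test the earlier freeze too. That mutation has occurred in rd6 mice from a commercial source. It is in exon 13, so the usual exon 7 rd1 PCR comes back clean regardless.

A carrier donor shows no detachment but passes the allele to half his offspring. Once a recipient lab mates two carriers, roughly a quarter of the pups will be homozygous. On an rd6 background, their outer nuclear layer disappears by six weeks, which is hardly the slow model on your label.

Here is how I would proceed.

1. Make a separate exon 13 amplicon from every donor and breeding female, and Sanger sequence c.1678C>T (p.R560C). With the trace in coding orientation, a single C peak is wild-type, C plus T is heterozygous, and a single T is homozygous.
2. Bank only rd6 homozygotes that are wild-type for rd1, rd8 and rd10. If all five males are carriers, mate them to noncarriers and choose clean rd6 homozygous sons.
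3. Keep DNA alongside the straws, list the exact alleles tested, and screen any females brought in for recovery.
4. Arrange OCT of the donors' offspring at four and six weeks. Pups with detached or much thinner retinas than their littermates suggest something your panel missed. Ask recipients to keep checking, because a recessive allele may surface only generations later.
5. If such pups appear without explanation, get roughly 30-fold whole genomes from affected and unaffected relatives. For mixed litters from an affected and an unaffected parent, search under recessive inheritance (affected homozygous, unaffected heterozygous) and dominant inheritance (affected heterozygous, unaffected wild-type). Start with coding changes and check them in other animals.

Your males may well be fine. The evidence is from a lone colony and does not establish that the supplier introduced rd10. One more amplicon per donor will settle it for your bank.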